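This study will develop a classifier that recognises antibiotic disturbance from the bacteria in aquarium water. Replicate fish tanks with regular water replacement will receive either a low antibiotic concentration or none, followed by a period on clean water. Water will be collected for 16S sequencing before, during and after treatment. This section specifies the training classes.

Treated water will count as disturbed only on dates when it diverges from same-day controls. Its shift can take two weeks to emerge and fade within a week of washout, even while skin remains altered, so labelling everything after dosing positive would teach false alarms. Within each date, using training tanks, we will run Bray–Curtis PERMANOVA at equal depth and check whether treated-to-control distances exceed control-to-control and baseline distances. Control-like washout sets will be labelled "no detectable disturbance", and ambiguous sets omitted. Evidence for these timings is thin, so every date will be checked.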